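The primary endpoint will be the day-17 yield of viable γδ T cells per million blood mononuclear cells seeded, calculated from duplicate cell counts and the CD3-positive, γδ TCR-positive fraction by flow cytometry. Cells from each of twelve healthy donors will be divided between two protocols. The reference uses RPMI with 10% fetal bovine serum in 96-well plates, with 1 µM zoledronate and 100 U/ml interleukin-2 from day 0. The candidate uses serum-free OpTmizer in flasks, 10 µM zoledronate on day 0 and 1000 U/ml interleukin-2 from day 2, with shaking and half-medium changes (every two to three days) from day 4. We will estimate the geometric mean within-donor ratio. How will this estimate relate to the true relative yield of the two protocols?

I first wonder whether the tenfold higher doses could hurt the cells. Zoledronate inhibits prenylation in T cells as well as triggering phosphoantigen accumulation in monocytes, and abundant interleukin-2 can favor activation-induced death. However, the half-medium changes progressively dilute the drug, and 1000 U/ml is an ordinary expansion dose. More decisively, any cells killed are a real loss of yield from that protocol, which a viable count properly records. The same goes for cells lost through shaking, feeding or the absence of serum.

What could distort the measurement itself? Plastic might retain cells differently in wells and flasks, but γδ T cells are easily resuspended, and I would expect losses of roughly a few percent. Small wells also evaporate more, but that drops out when totals use the actual harvest volume.

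Stimulation can lower surface CD3 and TCR, potentially hiding cells from the gate. Seventeen days after a single stimulus, though, both arms should stain clearly enough to classify.

I therefore expect the geometric mean within-donor ratio to track the true relative yield without material systematic bias, with totals accounting for any splits. It compares the two complete protocols, so it won't identify which component caused a difference.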